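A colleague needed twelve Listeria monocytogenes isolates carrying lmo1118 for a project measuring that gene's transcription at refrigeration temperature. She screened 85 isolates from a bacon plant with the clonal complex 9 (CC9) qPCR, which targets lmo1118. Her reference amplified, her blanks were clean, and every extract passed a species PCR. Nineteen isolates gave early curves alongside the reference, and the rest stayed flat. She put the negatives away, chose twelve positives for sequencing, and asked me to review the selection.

Her selection is sound. Setting negatives aside causes trouble when this assay is used to find every relative of a strain, because lmo1118 can be missing from otherwise near-identical members of a CC9 clone. In that kind of investigation, an isolate should remain under consideration until it is positively assigned to another complex or sequenced.

Here, however, she wants carriers of the gene itself. An isolate that has lost lmo1118 has no transcript to measure, however closely it is related to her reference. The assay tests the very property she is selecting for, and typing the negatives would not change her choice.

The ordinary checks are also satisfied. The species PCR shows that the extracts could amplify, the blanks show no sign of contamination, and the positives rise with the known carrier. She should sequence the twelve as planned, confirm that the gene and her expression primer sites are intact, and begin the transcription work.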